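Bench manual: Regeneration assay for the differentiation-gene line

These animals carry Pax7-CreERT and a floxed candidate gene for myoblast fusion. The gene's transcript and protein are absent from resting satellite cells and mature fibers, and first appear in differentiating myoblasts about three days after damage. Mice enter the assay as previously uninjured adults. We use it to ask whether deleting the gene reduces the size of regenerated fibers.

Inducible deletion can mislead when resting cells already hold a durable protein. CaMKII, for example, may last months after tamoxifen, which calls for a depleting injury, full regeneration and a confirming blot before the test injury. This line's protein is first made after damage, when the gene has already been removed. There is no stored supply, so use the standard single injury.

1. Give floxed mice and Cre-only controls the same tamoxifen course, because both the drug and Cre can affect repair.
2. Wait two weeks, so that recombination is finished before the gene would switch on.
3. Check recombination in satellite cells from spare animals, since cells that escape deletion can still express the gene.
4. Injure the tibialis anterior once. A preparatory round would have nothing to deplete and could leave defects that confuse the result.
5. Collect the muscle on day 14 and measure entire sections blind, because selected fields can misrepresent uneven repair.
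6. Compare per-mouse averages, since fibers from one animal are not independent replicates.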